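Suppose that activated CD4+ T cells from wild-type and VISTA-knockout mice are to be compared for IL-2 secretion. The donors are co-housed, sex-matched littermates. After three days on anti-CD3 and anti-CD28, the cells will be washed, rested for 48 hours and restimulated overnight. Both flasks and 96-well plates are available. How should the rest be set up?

Differences in background often trouble knockout comparisons, but matched littermates take care of that.

The less obvious issue is that a holding period separates the preparation of the cells from their test. Conditions picked to keep cells healthy need not preserve the protein of interest, and a control that stops displaying it may behave like the mutant. Here, loss of VISTA from resting wild-type cells could narrow the difference and make the protein seem dispensable.

There is a specific reason to suspect this. Activated mouse CD8+ cells lose surface VISTA within 24 hours of reseeding below about 3 × 10⁶/mL, a loss easily mistaken for an effect of activation, while dense cultures keep it for at least 72 hours. The cause is unknown, and the behaviour has not been established in CD4+ cells, so a pilot must decide.

Seed wild-type cells at 0.5, 1, 2, 3 and 5 × 10⁶/mL in 96-well plates. Stain against knockout controls before reseeding, at 24 hours and at the intended endpoint. If density matters, staining should fade in the sparse wells and persist in the crowded ones. Use the lowest density that preserves both VISTA and viability, and apply it to both genotypes throughout.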